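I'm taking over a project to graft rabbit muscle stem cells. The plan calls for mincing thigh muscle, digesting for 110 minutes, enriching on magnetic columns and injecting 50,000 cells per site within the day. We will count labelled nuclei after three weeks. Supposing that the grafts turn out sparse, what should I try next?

Before raising the dose, I should think about the nearly two hours in which living cells are being stripped out of their tissue. Cells treated that way start stress programmes and may then fail the next challenge. T cells from the membrane around the mouse brain reportedly survive stimulation less well if digested out first, possibly for this reason. My next challenge is settling into a host, so sparse grafts could make me dismiss cells that were perfectly capable in the donor.

For mouse muscle stem cells the culprits are known: digestion turns on p38 and JNK, costing survival and engraftment even with direct injection. I can only suspect that in rabbits, so I'd pilot the mouse remedy.

I'd use 10 µM SB202190 plus 2.5 µM SP600125 during digestion, labelling and column separation, and one-tenth strength at harvest and in washes. Digestion would shrink to two 20-minute rounds, with the first release held on ice. Against a DMSO-only half, I'd look for less phospho-HSP27 and phospho-c-JUN, and more live cells per gram, before grafting again.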